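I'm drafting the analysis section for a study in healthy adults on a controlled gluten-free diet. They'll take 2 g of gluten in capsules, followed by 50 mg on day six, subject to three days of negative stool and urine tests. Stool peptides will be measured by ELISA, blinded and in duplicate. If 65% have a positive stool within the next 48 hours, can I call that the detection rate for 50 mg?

Best answer: Your inference treats a stretch of absence as proof that an earlier source is exhausted. That works for a signal that declines steadily. With one that flickers, some subjects would turn positive again even if given nothing more, and they get pooled with the true responders.

Your scoring period covers days six to eight after the 2 g, so 65% is likely to be too high. Urine helps to flag fresh exposure, but doesn't show that the bowel is empty of old gluten.

Stool peptides from a gram-scale dose can recur that late, after several negative days and with negative urine, perhaps because gluten lingers in the gut or is unevenly mixed into stool. The amounts overlap with those from a new 50 mg dose. How often this happens is poorly known, but you could not confidently assign any one of those positives to the second capsule.

To recover a group estimate, include participants who receive only the 2 g, pass the same negative tests and are sampled at the same times. Call their positive fraction c and your observed fraction q. If the two sources act independently, true detection is (q − c)/(1 − c). Purely for illustration, a c of 0.20 would turn your 65% into about 56%. Without that group, mark the positives indeterminate, report the rate with and without them, here 65% and zero, and state that this design cannot separate out the 50 mg dose.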